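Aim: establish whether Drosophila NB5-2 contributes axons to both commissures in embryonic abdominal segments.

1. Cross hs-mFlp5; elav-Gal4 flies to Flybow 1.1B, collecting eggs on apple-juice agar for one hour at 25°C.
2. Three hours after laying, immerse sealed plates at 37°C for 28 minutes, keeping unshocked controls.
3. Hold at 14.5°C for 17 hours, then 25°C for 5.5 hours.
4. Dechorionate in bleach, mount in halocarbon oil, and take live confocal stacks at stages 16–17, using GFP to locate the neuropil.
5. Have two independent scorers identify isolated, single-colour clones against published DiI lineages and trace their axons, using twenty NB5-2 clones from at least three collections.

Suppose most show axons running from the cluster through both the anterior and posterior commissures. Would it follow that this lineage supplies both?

The signal here is membrane fluorescence in elav-expressing cells that inherited a switched Flybow cassette. Colour therefore records a recombination outcome, so I need to ask whether anything besides one NB5-2 lineage could put that colour into both commissures.

Unswitched neurons express GFP and fill both tracts, but GFP serves only as the landmark, and clones are traced in switched colours. A second clone of the same colour is a more serious candidate, particularly one across the midline. If NB5-2 used only one commissure, however, the stray fibres in the other should lead back to different cell bodies and appear sporadically. The clones here are isolated, and the axons run from the cluster itself. An unnoticed neighbouring lineage could occasionally merge with it, but is unlikely to do so in most of twenty clones.

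I also wonder about timing. The shock falls about three to four hours after laying, around the first neuroblast delaminations, so it should label large parts of early lineages. Delayed recombination would omit early neurons, which could hide a projection but could not create one. Unshocked controls reveal leaky switching. The cold interval is worth roughly six hours at 25°C, bringing embryos to roughly fifteen hours of development, when the two commissures are well separated.

Could identification be circular? It would be if crossing both commissures were the only criterion, but the DiI descriptions also provide cluster position, size and cell arrangement, and the GFP neuropil supplies landmarks. Two independent scorers can use those features to distinguish neighbours. Live imaging also avoids fixation distortion, and weak fluorescence would again tend to lose axons.

Yes, I would conclude that the NB5-2 lineage supplies both commissures in the abdominal segments examined, and I would go ahead as planned. I am fairly confident, since the remaining risk of an occasional mixed or misidentified clone would not explain the majority result. The conclusion applies to the lineage collectively, without implying that individual neurons use both routes.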